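To choose sublethal antifungal peptide doses for growth medium, one might multiply their potencies in buffer by a common factor. Yet some peptides weaken greatly and close relatives do not, probably partly through differing salt tolerance, so growth can stop altogether.

Counting bacterial gene copies has a similar trap. Replication speeds from other species imply that slow growers hold few partly copied chromosomes. Their replication is probably slow too, and single genes can look duplicated. Each rule treats its source as typical.

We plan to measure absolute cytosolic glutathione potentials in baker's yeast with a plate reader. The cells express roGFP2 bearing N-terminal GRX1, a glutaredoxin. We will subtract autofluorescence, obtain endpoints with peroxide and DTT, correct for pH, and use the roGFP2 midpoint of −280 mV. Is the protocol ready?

One input comes from a relative of the molecule in use, and inherited constants conceal whatever distinguishes relatives. The midpoint matches the dose factor or replication speed, and the fusion matches the exceptional peptide or species. Here the yeast would seem too oxidized, a direction known only from measurement.

Change that input first. Although glutaredoxin is a catalyst, attaching it moves the midpoint from about −278 to −290 mV, on limited evidence and by an unproven mechanism. Keeping −280 mV adds about 10 mV to every result. Titrate fused and free proteins together in degassed DTT buffers at pH 7.0 for 2–3 hours, or failing that, adopt −290 mV and say so.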